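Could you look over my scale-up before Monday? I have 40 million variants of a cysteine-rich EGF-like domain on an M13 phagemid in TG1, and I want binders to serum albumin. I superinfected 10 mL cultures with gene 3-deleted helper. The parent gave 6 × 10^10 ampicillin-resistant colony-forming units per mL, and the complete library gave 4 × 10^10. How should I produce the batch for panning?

Most people would simply repeat the superinfection in a larger culture, and that is the right choice here.

Some heavily randomized disulfide-bonded libraries yield several logs less phage than their parent, possibly because harmful variants spread between producer cells through F pili. Those libraries are candidates for electroporation into F-negative cells carrying the helper as a plasmid. However, you measured your complete library, and its titer is within twofold of the parent's. Switching would add an electroporation that could lose clones, with no demonstrated benefit.

Inoculate enough cells to cover the library many times over, grow to mid-log phase, and add helper at the ratio you used before. Keep the same antibiotics and overnight conditions, then pellet the cells and titer the supernatant on TG1.

Copies per clone equal titer × volume / library size, so at your current yield, 1 mL provides about 1,000. You can buffer and block that supernatant and pan directly. Check display and sequence the packaged pool as usual, since titer establishes neither folding nor diversity.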